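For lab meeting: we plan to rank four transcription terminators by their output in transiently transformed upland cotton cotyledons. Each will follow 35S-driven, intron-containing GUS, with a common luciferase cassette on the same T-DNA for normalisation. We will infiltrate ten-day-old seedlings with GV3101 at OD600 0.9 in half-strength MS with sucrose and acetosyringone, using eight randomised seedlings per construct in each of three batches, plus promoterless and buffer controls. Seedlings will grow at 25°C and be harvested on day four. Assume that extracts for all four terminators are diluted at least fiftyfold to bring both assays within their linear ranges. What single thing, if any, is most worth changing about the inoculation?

We're after a ranking, so we should ask whether anything in the inoculum could suppress the signal or affect the four constructs differently. The medium is our first candidate, since MS salts and sucrose impose an osmotic load, and sucrose also feeds bacteria and alters plant metabolism. If that or the bacterial dose were badly damaging the cotyledons, we'd expect weak expression. Yet every construct needs at least a fiftyfold dilution for both assays, so we have signal to spare. That dilution also reduces interference from cotton phenolics and anything carried over from infiltration.

Next we have the bacteria themselves. They can express reporters from 35S, but they cannot splice the GUS intron. The promoterless control should expose GUS activity unrelated to our promoter, and the buffer control covers endogenous background. Any bacterial luciferase should be small beside strong plant expression. GV3101 also provokes defence responses and can release cytokinin, which acetosyringone encourages, but all constructs share that exposure. Normalising on the same T-DNA and randomising across three batches should absorb most of the resulting variation in delivery and tissue condition.

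Could OD600 0.9 deliver enough copies to saturate expression or trigger silencing? It is an ordinary density for cotton cotyledons, and needing to dilute an extract tells us that the assay would saturate, without implying that the cells have. Terminators do differ in how well they protect transcripts from silencing, but that is part of the output we want to rank. Adding a suppressor could hide a real difference, while lowering the density could make transformation patchier for no demonstrated gain.

None of these poses enough risk to the ranking in this system to justify a change, so we should inoculate as planned.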